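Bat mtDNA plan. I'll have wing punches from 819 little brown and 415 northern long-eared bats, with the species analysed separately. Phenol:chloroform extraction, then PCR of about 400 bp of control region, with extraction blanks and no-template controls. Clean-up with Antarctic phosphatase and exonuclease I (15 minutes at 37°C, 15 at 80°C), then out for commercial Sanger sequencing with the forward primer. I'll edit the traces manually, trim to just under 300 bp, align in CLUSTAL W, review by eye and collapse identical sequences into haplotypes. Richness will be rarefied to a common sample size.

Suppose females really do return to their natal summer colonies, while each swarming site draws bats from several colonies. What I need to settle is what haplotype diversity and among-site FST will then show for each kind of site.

If this gave a wrong answer despite clean blanks, I would look first at the single-direction reads, since one miscalled base can create a haplotype. But manually edited Sanger reads trimmed to under 300 bp should contain very few errors. Those remaining would mostly add scattered singletons at both site types, slightly raising richness. To erase or invent the contrast, they would have to be common or tied to particular sites, which seems unlikely.

I would also consider the tandem repeats in the Myotis control region, where length heteroplasmy can scramble a read. That produces visibly mixed traces, though, so a clean stretch outside the repeats should be dependable.

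Because mtDNA follows mothers, natal return concentrates particular matrilines in each colony, while swarming pools them. I therefore expect, in each species, lower haplotype diversity and rarefied richness within summer colonies, with higher FST among them. Swarming sites should show higher diversity and richness, with lower FST. As a rough guide, equal mixing of four independent colonies per swarm would cut FST to about a quarter. It needn't reach zero if swarms draw on different regions, and the diversity gap may be modest if colonies already hold many matrilines.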